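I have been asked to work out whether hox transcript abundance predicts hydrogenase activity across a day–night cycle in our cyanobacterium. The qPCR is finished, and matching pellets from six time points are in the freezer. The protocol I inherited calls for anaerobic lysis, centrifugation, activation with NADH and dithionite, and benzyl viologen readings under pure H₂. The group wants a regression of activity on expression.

Ordinarily I would assay each supernatant directly and regress its initial slope, but that slope could reflect the extract's condition as much as its enzyme content. Despite anaerobic handling, untreated extracts can quit in half an hour and show about half their achievable peak. I might mistake uneven losses for post-transcriptional regulation.

So I need two more steps, both without oxygen. First I will run 0.5 mL of each supernatant over a 5 mL desalting column and collect about 2.5 mL. Then I will measure protein and dilute to 0.5 mg/mL, including freshly dissolved reduced glutathione at 2.5 mM. The column alone helps, but activity still tends to fade without thiol.

I cannot assume that NADH and dithionite make this unnecessary, or that it will help, since the benefit is untested with those activators or pure H₂. I will first split a spare extract into no treatment, column only, and column plus glutathione under our conditions, with matching enzyme-free blanks because dithionite reduces viologen itself.

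With the preparation settled, I will record for 200 minutes and regress each sample's fastest half-hour specific activity on expression.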